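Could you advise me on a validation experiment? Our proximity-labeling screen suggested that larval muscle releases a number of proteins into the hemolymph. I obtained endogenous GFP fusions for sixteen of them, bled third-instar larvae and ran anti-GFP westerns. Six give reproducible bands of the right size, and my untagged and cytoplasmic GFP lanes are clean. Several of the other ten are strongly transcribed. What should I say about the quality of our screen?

First find out how often your blot detects proteins that really circulate, because it may miss half or more. Choose at least five established hemolymph proteins with comparable endogenous tags, spanning your candidates' abundance, size and processing. Blot and score them identically, counting every blank. If a fraction s appears, your false-negative rate is 1 − s, and a flawless list would give about 16 × s detections. Judge your six against that number, remembering that few controls give a rough estimate. Call the other ten inconclusive, including the strongly transcribed ones, since transcript levels may not predict detection.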